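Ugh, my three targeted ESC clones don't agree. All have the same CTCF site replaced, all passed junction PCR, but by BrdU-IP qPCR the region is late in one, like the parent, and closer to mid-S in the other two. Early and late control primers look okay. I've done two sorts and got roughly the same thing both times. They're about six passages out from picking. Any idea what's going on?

My best bet is that the clones differ at the locus. Junction PCR only shows that at least one allele has the expected junction, and two matching sorts with good controls make noise unlikely. I'd consider these causes, in order:

- The second allele may differ. Two clones could be homozygous, or carry a deletion opposite the edit, while the late one retains a wild-type copy that dilutes the shift. Run a wild-type-specific PCR, then amplify from outside both homology arms and sequence the products. A single band can hide a large deletion, so confirm copy number by ddPCR or qPCR.
- The inserts may differ. If your donor carried a selection cassette, it can advance timing by itself, more likely with mouse PGK or CAG than with human PGK. Tandem copies or incomplete excision can still pass junction PCR. Measure marker and backbone copy number. Excise any remaining cassette and retest off drug, and drop clones with concatemers. In this case, the late clone could be the one telling the truth.
- A clone may be mixed. Colonies often contain more than one genotype, and a blend of early and late cells can read as mid-S. Noninteger copy numbers or more than two alleles would point to this, and subcloning fixes it.
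- The cultures may have diverged. Six passages is enough for aneuploidy or partial differentiation, which constitutive control loci can miss. Check Oct4 or Nanog staining and get a karyotype or shallow sequencing, looking especially at chromosomes 8 and 11. Thaw earlier vials if anything is off.

Start with the allele PCRs and copy numbers on all three clones plus the parent, which takes a few days, and hold off on a third sort.

If everything matches, run Repli-seq, using leftover IP material if you have it, to see whether the shift is local or widespread. Then derive a few more marker-free clones alongside unedited sibling clones, which will show how much this region varies from cloning alone.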